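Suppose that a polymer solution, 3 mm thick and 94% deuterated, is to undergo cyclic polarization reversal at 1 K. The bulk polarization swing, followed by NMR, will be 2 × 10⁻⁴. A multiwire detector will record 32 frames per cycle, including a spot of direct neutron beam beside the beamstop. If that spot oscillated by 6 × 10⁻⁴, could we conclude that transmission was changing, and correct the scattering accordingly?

The proposed reference is read by a device working to the same timetable as the experiment. Any error that recurs on that timetable looks like a response, and dividing by the reference passes it to every other measurement.

An independent estimate exposes the difficulty. For this thickness and deuteration, ΔT/T ≈ 0.1ΔP, or 2 × 10⁻⁵. The supposed oscillation is thirty times larger, so transmission could explain very little of it. The correction would write a false oscillation into the polymer's whole curve.

The likely source is the detector. Multiwire pixels can vary in step with the framing, by roughly 7 × 10⁻⁴ on one instrument, probably because of the readout. Regular phase steps between rows would identify this effect. A bright spot's modulation also travels along its wires into the low-Q data, where it outlasts subtraction of the cycle mean.

The frames should therefore not be normalized by the spot. Minimize the leakage, and count matched solvent to similar precision with identical microwave cycle, trigger, frames, geometry and beamstop. With both runs on a common scale, subtract each one's cycle mean, and then subtract the solvent's time-dependent part from the polymer's.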